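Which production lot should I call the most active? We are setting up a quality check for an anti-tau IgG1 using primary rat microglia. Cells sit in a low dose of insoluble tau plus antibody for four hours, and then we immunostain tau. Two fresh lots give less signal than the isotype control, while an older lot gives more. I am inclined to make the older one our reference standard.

Best answer: The older lot may be your weakest. Staining shows uptake minus degradation. In mouse microglia, Fcγ receptor engagement can roughly halve the signal by promoting clearance, whereas complexes that cannot engage the receptors pile up. Measure background-corrected tau spot area per viable cell, S, and compare lots by 1 − S(lot)/S(isotype) across doses and three preparations. Rat cells may behave differently, so first confirm that blocking their Fcγ receptors brings tau back with the fresh lots, and that lysosomal inhibition does too. If so, choose the lot that lowers tau most.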